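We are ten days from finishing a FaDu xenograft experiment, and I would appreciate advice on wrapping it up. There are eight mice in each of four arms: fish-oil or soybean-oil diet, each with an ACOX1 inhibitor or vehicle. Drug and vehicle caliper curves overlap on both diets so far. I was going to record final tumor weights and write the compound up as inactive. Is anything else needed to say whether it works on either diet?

Judge efficacy by the non-necrotic, pan-keratin-positive cancer cells in whole sections, and treat size and weight as secondary. In fish-oil-fed mice, blocking ACOX1 can deplete cancer cells without measurable shrinkage. Fluid, dead tissue and possibly stroma seem to preserve the bulk, so your curves cannot establish inactivity, and weights probably cannot either.

1. Write down this endpoint before harvest, and disclose that you adopted it after seeing the curves. Continue caliper checks for humane limits.
2. Take all four arms after an identical dosing period. Photograph and weigh each tumor whole, cut it in half, drain it by one consistent procedure and reweigh it. Record the loss as fluid.
3. Fix and paraffin-embed full cross-sections, and sample three or more evenly spaced levels. Be gentle, because responding tumors may be fragile. Note tissue loss by arm and do not discard a section for tearing.
4. Label pan-keratin, vimentin and nuclei, and outline necrosis from adjacent H&E slides.
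5. Image each section in its entirety. If you photograph only the areas that look intact, you select the survivors and throw away the effect.
6. With the analyst blinded and thresholds locked, accept keratin-positive cells only if they have intact nuclei and sit outside necrosis, because keratin lingers in debris. Remove skin from the analysis and record vimentin-positive, keratin-negative stroma on its own. Confirm the software against manual outlines from all four arms.
7. Compute viable fraction = viable cancer-cell area / total tissue area. Necrosis and stroma belong in the total, whereas tears and emptied cavities do not.
8. Compute burden = viable fraction × drained weight for each mouse, and show both components.
9. Analyze log burden, comparing inhibitor with vehicle on each diet and testing the diet-by-drug interaction. Significance on just one diet does not by itself show that the diets differ.

Support for this masking effect is still slim, especially for the role of stroma, and your compound may really be inactive. If burden falls while size holds, see whether your fluid, necrosis and stroma measurements explain the difference.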